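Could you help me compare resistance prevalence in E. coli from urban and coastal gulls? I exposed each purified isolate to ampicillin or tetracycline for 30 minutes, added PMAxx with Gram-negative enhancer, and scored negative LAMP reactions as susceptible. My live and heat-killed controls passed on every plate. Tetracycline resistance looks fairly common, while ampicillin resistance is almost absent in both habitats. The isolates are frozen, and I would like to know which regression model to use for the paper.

Retest the ampicillin negatives before fitting any model, and treat them as indeterminate meanwhile. With enhancer, resistant cells can lose their signal after ampicillin while live and heat-killed controls still pass, so your prevalence may be far too low.

For each antibiotic, stain drug-exposed resistant and susceptible strains with and without enhancer, and keep the condition that silences only the susceptible strain. Ampicillin will probably need PMAxx alone, whereas tetracycline will probably need enhancer. Include both exposed strains in every rerun. Since supporting evidence is sparse, confirm by broth microdilution before comparing habitats.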